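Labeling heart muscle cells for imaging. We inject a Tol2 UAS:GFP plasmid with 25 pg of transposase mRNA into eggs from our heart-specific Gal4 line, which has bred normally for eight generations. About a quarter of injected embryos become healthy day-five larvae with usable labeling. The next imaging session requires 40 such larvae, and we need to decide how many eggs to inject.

Gal4 drivers can be lethal when expressed broadly and persistently, as with ubiquitous Gal4-VPR integrated through Tol2. Here Gal4 comes from a healthy, tissue-restricted line, so scale up normally.

1. Keep the driver and injection mix, because the plasmid adds only a reporter.
2. Divide the larvae needed by the usable fraction to allow for routine losses: 40 divided by 0.25 gives 160 eggs.
3. Inject about 200, because clutches vary.
4. Select healthy, labeled larvae on day five, since mosaic labeling differs between animals.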